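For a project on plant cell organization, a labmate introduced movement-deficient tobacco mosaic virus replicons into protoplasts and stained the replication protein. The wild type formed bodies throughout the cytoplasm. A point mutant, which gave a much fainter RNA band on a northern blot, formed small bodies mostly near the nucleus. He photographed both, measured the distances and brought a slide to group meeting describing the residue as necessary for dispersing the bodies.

Repeat the imaging beside two functionally unrelated replicon mutants whose RNA and replication protein are equally reduced at fixation. Wild type alone cannot reveal what ordinary weak replication looks like. Keep it in the set, and compare body-to-nucleus distances per cell across independent preparations. If only his mutant clusters, low replication is an insufficient explanation. If the other weak mutants cluster too, the residue's role is unproven. Any result from nonreplicating plasmids would still need confirming in replicons. Support comes from hepatitis C and is mixed, so check that the pattern holds across protoplast batches.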